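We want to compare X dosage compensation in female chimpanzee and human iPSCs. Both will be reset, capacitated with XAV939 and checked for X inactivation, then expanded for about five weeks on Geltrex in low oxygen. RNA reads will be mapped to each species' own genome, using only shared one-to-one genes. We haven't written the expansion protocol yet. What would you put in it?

Best answer: Mapping bias is the standard objection to cross-species work, and your use of separate genomes and matched genes addresses it. I'd pay more attention to the five weeks between confirming a state and measuring its effects. During such a wait, a comparison of how something works can turn into a comparison of how well it survives culture. Conditions chosen because they resemble the induction step may do little for that survival.

The apparent safe choice here is XAF, which combines the same XAV939 with Activin A and FGF2. Human cells nevertheless lose their restored silencing faster in it than in E8, with XIST absent by around 50 days in XAF and still present in E8. The evidence is narrow and there is no known mechanism, so chimpanzee cells may or may not follow suit. If one species erodes faster, its X-linked expression will tend to be higher, and you could report weaker compensation as an evolutionary difference.

Write E8 into the protocol for the human cells, and bank both species immediately after capacitation. For the chimpanzee cells, first divide one capacitated batch between E8 and XAF, which should reveal whether E8 suits them too. At baseline, three weeks and harvest, pair XIST RNA-FISH with H3K27me3 staining, using probes verified in each species. Don't let XACT decide, since even a newly inactivated human X can retain it. Measure erosion as the loss of both XIST and H3K27me3 domains, and sequence the earliest age-matched cultures, grown in the same medium, in which that fraction is low.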